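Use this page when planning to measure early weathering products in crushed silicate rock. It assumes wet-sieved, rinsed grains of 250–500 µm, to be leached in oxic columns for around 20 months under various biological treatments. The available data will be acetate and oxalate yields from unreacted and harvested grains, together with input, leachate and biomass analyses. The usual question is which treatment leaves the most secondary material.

1. Do not assume that unreacted yield can be subtracted. Basalt, rhyolite, granite and schist all yield less after this leaching, glassy basalt especially, so the calculated product can be negative despite thorough rinsing.
2. Extract triplicates and reagent blanks at setup, within the first few months and at takedown. Falling yields reveal a shifting baseline. Other patterns do not exclude one, as fresh products can disguise losses.
3. Keep replicated controls leaching for the full period. Will they make a better reference if yields fall? Our best guess is yes, given their shared history, so begin with treatment minus control. The result is a relative effect and supplies no mineral amount.
4. Record leachate plus biomass uptake, less inputs, separately as minimum release. Extracts are generally about tenfold larger, so a small baseline error can swamp this figure.
5. Seek independent evidence, such as grain surface images, before claiming new phases, because the reagents also dissolve starting material. Until you have it, compare treatments only by their acetate-extractable and oxalate-extractable pools.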